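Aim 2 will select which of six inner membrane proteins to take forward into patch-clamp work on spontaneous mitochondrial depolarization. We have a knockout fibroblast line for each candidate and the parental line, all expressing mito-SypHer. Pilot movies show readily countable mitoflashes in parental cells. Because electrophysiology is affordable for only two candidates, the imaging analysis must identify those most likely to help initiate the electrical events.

We will record TMRM and SypHer simultaneously, detect events in TMRM alone, and rank candidates by their effect on depolarizations per cell per minute. We will also report coupling, calculated as depolarizations with a flash divided by all depolarizations. A flash is the pH response to a depolarization, so a knockout can lose nearly all flashes while initiating events normally. Ranking by flashes could therefore select the wrong proteins. Since findings differ between laboratories, we will first verify that untreated parental cells show coupling of about 90% or more.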